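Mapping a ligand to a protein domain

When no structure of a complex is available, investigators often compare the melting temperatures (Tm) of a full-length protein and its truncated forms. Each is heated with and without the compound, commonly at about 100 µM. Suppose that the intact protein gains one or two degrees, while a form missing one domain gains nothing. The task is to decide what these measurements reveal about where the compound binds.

It is tempting to place the site in the missing domain. However, exposed hydrophobic surfaces bind many molecules weakly, and an ordinary detergent can produce the same result. Neither replication nor dose dependence separates these explanations. Two further tests are needed.

The first measures the background. Prepare every construct at about 7.5 µM in matched buffer and DMSO. Run replicates with vehicle, compound, a known ligand, and CHAPS at the compound's concentration, well below its critical micelle concentration. Calculate ΔTm = Tm(additive) − Tm(reference). When compound and detergent behave alike across constructs, the scans cannot establish a site. Detergents may also lower Tm, and the evidence across laboratories is mixed, so determine the direction and magnitude for your own protein.

The second tests saturation by an independent technique, such as surface plasmon resonance. Assign a domain only when binding plateaus with plausible stoichiometry and the truncations agree. Specific ligands with small shifts can pass this test. A detergent-like shift without saturation supports only a domain-dependent interaction, with no evidence of a specific site over the tested range.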